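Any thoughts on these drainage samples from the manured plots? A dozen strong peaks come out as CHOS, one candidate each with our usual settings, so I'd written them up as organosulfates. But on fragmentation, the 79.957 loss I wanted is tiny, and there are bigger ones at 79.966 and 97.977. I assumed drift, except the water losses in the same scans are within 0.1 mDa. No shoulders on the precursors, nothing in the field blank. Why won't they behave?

They're most likely phosphate esters, alone or mixed with sulfur compounds. Losses of 79.966 and 97.977 match HPO3 and H3PO4, each 9.5 mDa above its sulfur counterpart, and your water losses rule out drift. Your usual settings probably exclude phosphorus, leaving CHOS as the only fit. Ions closer than one peak width can also merge without a shoulder.

Reassign with up to two phosphorus atoms, letting the other elements vary. Then check the existing full scans for sulfur-34, which should sit 1.9958 higher at about 4.5% per sulfur. Its absence beside strong peaks rules out CHOS as the main component, but its presence doesn't exclude phosphorus. In negative-mode fragmentation, scan low enough to see 78.959 and 96.970 for phosphate, versus 96.960 for sulfate.

The tiny 79.957 loss may come from a co-isolated sulfur compound, so try narrower isolation, though merged ions need higher resolution or LC. Hold the organosulfate wording, and recheck your other CHOS assignments for losses containing P, Cl or F before filtering fragments by formula.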